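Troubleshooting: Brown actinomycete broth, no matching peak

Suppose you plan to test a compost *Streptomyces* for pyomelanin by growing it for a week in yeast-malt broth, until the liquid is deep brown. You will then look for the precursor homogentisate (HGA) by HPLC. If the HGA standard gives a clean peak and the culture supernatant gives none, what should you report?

Do not exclude pyomelanin yet. In shaken LB cultures of *Aeromonas media* WS at 30°C, HGA crests after about a day and is undetectable a day later, with pigment still forming. That pattern is not established for your organism, but if it applies, a week-old sample has missed the precursor.

Regrow the culture and take supernatant every 6 to 12 h, from before browning until it is complete. Note the absorbance at 400 nm, add 100 µL of glacial acetic acid per mL, clarify by centrifugation and freeze promptly at −20°C. Spike one extra portion with HGA before preparing it. Start by analysing the earliest coloured sample and the final one.

- If only the early sample has HGA, use the frozen series to find the peak and sample there in future.
- If the final sample has HGA, a late harvest is adequate for detection.
- If neither has it, verify spike recovery and analyse the other samples.

Where the strain can be modified, delete and restore *hppD*, the gene for the HGA-producing enzyme, and see whether colour follows it. Base your report on those results and the series.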